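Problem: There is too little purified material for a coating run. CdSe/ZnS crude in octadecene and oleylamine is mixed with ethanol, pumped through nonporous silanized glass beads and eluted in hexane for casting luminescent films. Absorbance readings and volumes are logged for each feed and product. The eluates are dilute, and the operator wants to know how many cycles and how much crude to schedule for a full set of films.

Correct the loading solvent before scaling up, because the logged yields probably reflect poor capture. Ethanol creates loose agglomerates and reduces the oil film that would hold dots on the beads. Methanol is immiscible with the oil and lets that film form.

Confirm that beads shaken with crude and methanol become fluorescent. Then condition the column with methanol and load with it too, beginning with 2 mL of crude per 24 mL column at up to 10 mL/min. Keep the final quarter of the bed clear. Taking VE as the volume that flushes out 99.5% of a dye pulse, wash with about 2 VE of methanol and then only about 0.5 VE of the more aggressive ethanol. Shorten the latter if dots escape, and elute with hexane.

Recalculate recovery as the product-to-feed ratio of dilution-corrected first-exciton absorbance times volume. The number of cycles equals the dots required divided by (dots loaded per cycle × recovery). Round up and multiply by the load volume to budget crude. Recovery near 80% is a provisional guide from one formulation, so schedule from your own value.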